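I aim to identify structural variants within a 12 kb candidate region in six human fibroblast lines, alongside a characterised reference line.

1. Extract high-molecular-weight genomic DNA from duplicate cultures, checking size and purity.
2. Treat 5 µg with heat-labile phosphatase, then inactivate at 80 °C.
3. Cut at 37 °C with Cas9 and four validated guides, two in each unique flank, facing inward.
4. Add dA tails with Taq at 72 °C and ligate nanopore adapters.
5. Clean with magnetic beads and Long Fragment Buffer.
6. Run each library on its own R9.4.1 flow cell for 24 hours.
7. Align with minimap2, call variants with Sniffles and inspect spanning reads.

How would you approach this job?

With Cas9 enrichment, the error hardest to notice would be losing one allele, because a heterozygous line could then look normal while the reference performed perfectly. A polymorphism at a guide site could prevent cutting, but you have two validated guides in each unique flank, so one variant is unlikely to silence either side. Even losing a whole flank should leave reads entering from the other. A deletion removing all four sites would be invisible, but that extends beyond your stated aim of finding variants within the region.

Heating to 80 °C and 72 °C could damage some long DNA, although brief incubations in buffer should leave plenty of intact 12 kb molecules. The order of the chemistry is also right. Dephosphorylation suppresses ligation at existing breaks, inactivation protects the phosphates that Cas9 then exposes, and inward-facing guides favour reads running into the target. Long Fragment Buffer depletes fragments below roughly 3 kb, so it would disadvantage a deletion allele only if very little remained between the cuts. That is a narrow case, and the depletion is not absolute.

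The error rate of R9.4.1 matters for small indels and homopolymers, but much less for structural changes seen in spanning reads. There is no PCR to favour shorter alleles, and separate flow cells avoid barcode misassignment and carryover. Sniffles can misrepresent complex rearrangements, which your read inspection should expose. Variants arising during fibroblast culture are possible, but unlikely within so small an interval, and duplicate cultures offer some check on recent events.

I would carry out the work as you have written it. I am fairly confident that the risk of missing or miscalling a structural variant contained between the guide sites is low.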